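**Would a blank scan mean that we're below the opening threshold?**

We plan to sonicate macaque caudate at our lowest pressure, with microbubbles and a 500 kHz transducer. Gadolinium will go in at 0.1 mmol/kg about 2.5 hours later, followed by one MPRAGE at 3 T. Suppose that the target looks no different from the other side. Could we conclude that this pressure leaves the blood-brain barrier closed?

**Best answer**

Most people would ask whether the barrier reseals before you inject, and that needs checking with an earlier injection: gadolinium given at about 2.5 hours still reveals ordinary openings, but the weakest may close sooner.

My concern is that you'd be drawing a negative conclusion just where the effect should be weakest. Whether a small change is visible depends on what else varies in the picture, and on what else contains the marker. It can be present and still fail to stand out.

MPRAGE is designed to make tissues look different from one another, and slightly enhanced gray matter can disappear among those differences. You could call an effective pressure ineffective, and raise it needlessly. Changing to FLASH invites the opposite mistake: the background is flatter, but vessels carrying gadolinium are bright and can pass for small leaks.

A blank MPRAGE therefore wouldn't establish a closed barrier. Use T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), with TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels. Flowing blood loses signal along its echo train, while gadolinium lodged in tissue stays bright. Check that large vessels are dark, then search the entire beam path, including the putamen, against the mirrored region.

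The evidence for better detection is thin and varies among labs. Test it at a pressure known to open the barrier, alternating its order with a post-contrast gradient echo scan. If it shows those openings but nothing at your lowest setting, report "no detectable leakage".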